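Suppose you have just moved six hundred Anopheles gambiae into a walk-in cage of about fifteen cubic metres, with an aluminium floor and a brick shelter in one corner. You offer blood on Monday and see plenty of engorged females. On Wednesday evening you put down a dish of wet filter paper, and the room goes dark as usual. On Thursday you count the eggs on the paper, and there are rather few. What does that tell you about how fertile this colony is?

That count arises in two stages: females produce eggs, and then they choose where to lay them. In a big, dark cage they often choose the shiny floor, probably because it resembles water. So you cannot judge fertility yet. Next time, put the dish beside the shelter and shine a faint lamp on it from dusk until morning, just enough to pick it out. Keep the room's normal light cycle. The support for this is practical experience, so check it yourself by looking for floor eggs after nights with and without the lamp.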